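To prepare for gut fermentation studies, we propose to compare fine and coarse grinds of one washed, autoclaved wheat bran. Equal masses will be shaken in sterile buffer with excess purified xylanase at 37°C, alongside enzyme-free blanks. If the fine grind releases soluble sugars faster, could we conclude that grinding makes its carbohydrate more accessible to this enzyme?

Reviewer's comment: Size comparisons can confuse what a material supplies with what its mere presence does. In living gut cultures, inert particles can modestly raise short-chain fatty acid output, finer ones more, even after 24 hours in 5% glucose. Results differ among labs, so fermentation claims about access should be checked with beads of varied size and mass in fermentable medium.

That concern needs a community that responds to surfaces. These tubes are sterile, and measure release from the bran directly. With enzyme in excess, faster hydrolysis of the same solid is standard evidence of more accessible substrate. The conclusion would stand. Proceed without beads, subtract each grind's blank, and compare initial rates.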